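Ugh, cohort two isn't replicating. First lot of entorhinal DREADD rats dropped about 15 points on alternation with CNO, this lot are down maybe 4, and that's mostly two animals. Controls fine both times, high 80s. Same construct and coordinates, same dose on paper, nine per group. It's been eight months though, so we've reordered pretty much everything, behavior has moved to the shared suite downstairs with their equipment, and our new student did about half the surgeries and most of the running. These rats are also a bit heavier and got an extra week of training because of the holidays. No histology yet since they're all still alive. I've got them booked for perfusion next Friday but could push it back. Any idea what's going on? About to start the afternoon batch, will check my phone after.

My bet is weaker or misplaced expression, since two responders and seven near zero looks like hits and misses. Push perfusion back two weeks, though, because the other explanations need live rats to test. Run this afternoon as planned, save some dosing solution, and photograph the maze and room.

In order of likelihood:

- The virus or surgery changed. A new lot, a new surgeon and bigger skulls could all reduce entorhinal coverage. Tonight, list each rat's drop by surgeon and surgery weight, and compare titers, serotype and thaw history. If both responders came from one surgeon, that's a lead. The fix is checking coordinates and the new lot in two or three rats of matching weight.

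- The task got easier downstairs. Different doors or a quicker handler can shorten the delay, while arms that differ in smell, look or feel, plus extra training, let rats use other strategies. Controls would look fine either way. Time the gap between sample and choice, compare the arms and cleaning routines, and restore the original conditions.

- The effective CNO dose dropped. The dihydrochloride gives about 18% less CNO per milligram than the free base, so compare labels. Watch a batch being made, looking for precipitate, and check that dosing uses current weights and the same wait before testing.

The quickest test is to have the original runner retest them with fresh CNO, on the old maze upstairs if possible, for three CNO and three vehicle sessions, counterbalanced and including controls. Check that your protocol covers the extra injections and any new procedure. If the old setup is gone, use a 30 to 60 second delay. Or, if you have a cross maze, rotate it unpredictably by 90 or 180 degrees between sample and choice, in case arm cues are hiding the deficit. Keep the start fixed in the room, reward by room location, and give at least four drug-free sessions first. If the deficit returns on the original task, the surgeries were good enough and you can change things back one at a time. If it takes a harder task, expression could still be weaker.

If it doesn't return, perfuse and stain alongside any spare cohort one sections, scoring bilateral coverage blind to behavior. Should that match too, the first estimate may simply have been high, which happens easily with nine per group, and I'd report both cohorts together.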